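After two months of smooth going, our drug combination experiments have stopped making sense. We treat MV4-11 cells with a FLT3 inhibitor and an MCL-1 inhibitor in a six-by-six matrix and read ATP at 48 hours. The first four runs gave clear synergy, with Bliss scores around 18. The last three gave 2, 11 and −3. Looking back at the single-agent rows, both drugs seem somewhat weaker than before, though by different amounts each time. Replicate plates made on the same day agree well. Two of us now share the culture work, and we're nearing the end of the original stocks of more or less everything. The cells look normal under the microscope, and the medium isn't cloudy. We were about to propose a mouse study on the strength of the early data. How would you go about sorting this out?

My first suspect is the state of the cells at dosing. Both drugs have weakened, and results vary between days but not within them, which fits two people's culture routines. In order, I'd consider:

- Culture density. Overgrown MV4-11 can respond differently. Compare split records, keep cultures below about 1 million per ml, and standardise seeding and time since feeding.
- Mycoplasma or drift. Neither need be visible. Test now and thaw an early vial, with STR profiling if it behaves differently.
- Ageing drug stocks. Repeated opening and thawing encourages water uptake and precipitation. Make single-use aliquots from fresh powder.
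- Serum. Check for a lot change, since many MCL-1 inhibitors bind serum proteins strongly.

Set aside what remains of the original reagents. Then have one person run single-agent curves comparing current and early cells with old and fresh drugs, all in one serum lot. If all four pairings are weak, compare sera. Once potency returns, each of you should run the matrix from your own cultures on the same day.

Centre the doses on the current IC50s, because shifted potency alone can change a Bliss score, and confirm killing with Annexin V.

Hold the mouse proposal until three independent runs reproduce the synergy. If only the original serum or cells support it, it is too fragile to build on yet.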